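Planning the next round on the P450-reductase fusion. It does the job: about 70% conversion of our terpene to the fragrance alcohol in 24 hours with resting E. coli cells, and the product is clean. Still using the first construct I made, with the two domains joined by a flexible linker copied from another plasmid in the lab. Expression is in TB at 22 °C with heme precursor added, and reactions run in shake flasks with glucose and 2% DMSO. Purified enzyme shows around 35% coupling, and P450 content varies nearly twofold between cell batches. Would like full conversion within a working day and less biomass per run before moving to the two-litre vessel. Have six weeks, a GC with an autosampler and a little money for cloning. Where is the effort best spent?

I'd put most of the effort into the linker, since it is untested and 35% coupling wastes about two thirds of your NADPH.

1. Use week one to standardise expression and run a time course. Fix induction density, use 0.5 mM heme precursor, and dose cells by CO-difference P450 content. An early plateau suggests inactivation, inhibition or terpene loss, so check the mass balance.

2. In weeks two to four, compare eight to twelve linkers, both flexible and helical, spanning about 5 to 30 residues. Include the reductase's natural linker if it has one. Screen by GC at 2 and 8 hours, ranking per P450 and per biomass, then measure coupling on the best three.

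3. While cloning, vary aeration, glucose and substrate feeding. Try 10% to 20% dodecane if evaporation or toxicity is limiting. Add glucose dehydrogenase only if NADPH supply proves limiting.

4. Spend the last fortnight confirming the winner in three independent batches, aiming for over 95% in 8 hours before reducing biomass.

If coupling stays flat across linkers, substrate fit is the likelier problem, and a few active-site substitutions are the next move. Before scaling up, sparge a cell-free mixture in the vessel, because aeration can strip terpenes much faster than shaking.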